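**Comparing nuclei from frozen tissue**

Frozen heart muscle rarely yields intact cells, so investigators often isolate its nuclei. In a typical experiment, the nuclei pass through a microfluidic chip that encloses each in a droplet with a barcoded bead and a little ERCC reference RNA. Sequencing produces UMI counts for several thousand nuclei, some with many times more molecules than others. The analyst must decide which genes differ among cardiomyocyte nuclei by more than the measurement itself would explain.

The most consequential choice is the noise baseline. When droplets receive identical RNA, endogenous counts are close to Poisson, given each droplet's total. This baseline can be calculated without a dispersion parameter or zero inflation.

Fitting variance = μ + φμ², with μ the mean count, tends to overstate it. ERCC molecules may scatter much more than native transcripts, for reasons that remain unclear. Raw counts acquire apparent dispersion from unequal depth, and a fit to the nuclei themselves includes the biology being sought. Abundant genes lose most, because the baseline is multiplied by 1 + φμ.

Use the following procedure.

1. Remove every spike-in from the matrix.
2. Add up the remaining counts to obtain N_i for each of the n nuclei.
3. Express each gene's counts k_i as fractions, X_i = k_i/N_i. Do not take logarithms.
4. Find the pooled mean, M = Σk_i/ΣN_i.
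5. Find the depth-weighted variance, V = ΣN_i(X_i − M)²/(n − 1).
6. Take V = M as the technical expectation and V/M as the score.
7. Simulate many datasets from Poisson(N_i × M) and rescore them. Derive each gene's p-value from how often its simulated score reaches the observed one, then apply a false discovery rate correction.
8. Order significant genes by effect size. Check that abundant candidates also exceed about 1 + 0.01μ, particularly those above roughly 0.1% of all counts.
9. Plot V against M on logarithmic axes. Scarce transcripts should hug the identity line. An excess that grows with expression is normal in tissue, and neither this nor high-lying spike-ins warrants refitting.

The supporting controls are few, and laboratories do not all agree. Test your own instrument with a well-mixed RNA solution, which should follow the line nearly throughout. Such a control cannot expose differences in lysis, so excess variance among nuclei is not proof of biology. The evidence also does not extend to plate protocols or data lacking UMIs.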